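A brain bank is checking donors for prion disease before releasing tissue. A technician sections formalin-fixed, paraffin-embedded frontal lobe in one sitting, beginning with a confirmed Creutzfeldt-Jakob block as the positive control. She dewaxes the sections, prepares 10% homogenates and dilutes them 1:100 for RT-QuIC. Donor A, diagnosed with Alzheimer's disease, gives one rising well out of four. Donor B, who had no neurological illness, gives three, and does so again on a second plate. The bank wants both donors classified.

**1. Does donor A's result show a weak infection?**

It does not establish one. The tissue dilution is 10⁻³, where dewaxed brain amplifies readily but, in some laboratories, negatives also fire, typically in a single well. Run four additional wells and assess all eight. A chance reaction may not reappear.

**2. Does reproducibility settle donor B's status?**

No. Prions picked up from the microtome can react repeatedly, even in fresh homogenate from the same cutting session. Return to both donors' blocks. Remove each surface with a new blade, take sections with another new blade, and retest. Every block should be cut this way.

**3. How should the final calls be made?**

With carry-over excluded, titrate strong and weak positives beside dozens of identically treated negatives across 10⁻² to 10⁻⁸. Fix the one dilution giving the clearest separation, starting from 10⁻⁴ (homogenate diluted 1:1,000), and verify it on other known samples. Require two or more rising wells out of four, with mean maximum fluorescence exceeding the negative mean by over five standard deviations. Dilution can lose weak cases, so reactivity found only at 10⁻² or 10⁻³ warrants immunohistochemistry.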